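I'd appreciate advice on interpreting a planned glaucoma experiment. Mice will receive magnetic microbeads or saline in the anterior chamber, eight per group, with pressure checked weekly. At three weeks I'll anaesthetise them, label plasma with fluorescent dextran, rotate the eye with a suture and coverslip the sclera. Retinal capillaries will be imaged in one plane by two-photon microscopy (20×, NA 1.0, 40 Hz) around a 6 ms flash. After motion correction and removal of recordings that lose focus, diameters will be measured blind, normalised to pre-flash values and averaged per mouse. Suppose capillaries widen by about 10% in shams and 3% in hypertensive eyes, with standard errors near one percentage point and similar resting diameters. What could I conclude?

My first thought is that 10% of a roughly 5 µm capillary is only half a micrometre, so I wonder whether movement in depth could mimic it, since motion correction in one plane cannot undo that. But the optical section is probably a few micrometres thick, and a shift large enough to alter the width appreciably should also blur or dim the vessel, which your focus exclusion addresses. Smaller shifts from a well-centred plane would tend to leave the width unchanged or reduce it. To explain the result, movement would have to widen vessels consistently after the flash, and mainly in shams. That seems unlikely in anaesthetised, identically stabilised eyes.

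Next I ask whether hypertensive capillaries were already dilated, leaving less room to respond. The similar resting diameters argue against that, and they also mean that normalisation has not created the gap. The difference is seven percentage points with a standard error of about 1.4, giving a rough 95% interval of four to ten points.

Provided the weekly readings confirm raised pressure, I would conclude that three weeks of microbead-induced ocular hypertension blunts flash-evoked retinal capillary dilation by roughly 70% under these conditions. That is good evidence of an impaired neurovascular response. Diameter alone does not locate the defect, which could lie in the neurons' response to light, their signalling to vessels or the pericytes' ability to relax.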